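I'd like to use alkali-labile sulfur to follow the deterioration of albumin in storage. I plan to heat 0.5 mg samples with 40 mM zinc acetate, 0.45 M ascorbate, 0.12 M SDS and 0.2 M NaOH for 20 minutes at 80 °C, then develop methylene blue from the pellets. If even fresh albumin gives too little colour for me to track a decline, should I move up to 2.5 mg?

First consider what surrounds the protein in huge, fixed amounts. A substance too weakly reactive to matter when dilute can reshape an assay when it swamps the reactants. For example, citrate-coated gold nanoparticles barely release dye from artificial membrane sacs in low-salt solution, yet do so readily in ordinary saline, possibly because salt stiffens the membrane or clumps the particles.

There the medium raises the signal, so the analogy tells us only where to look. What is known for your system is that 0.45 M ascorbate drives the yield sharply down in NaOH at 80 °C. The cause is unexplained. You would lose the range needed to see deterioration, and might abandon a workable assay. Using 2.5 mg would simply overload it.

Keep 0.5 mg and remove the ascorbate, since hot alkali frees sulfide without any reducing agent. Retain the SDS and 40 mM zinc, both added before heating. Exchange the NaOH for 0.2 M trisodium phosphate, whose better reproducibility will help across storage dates. Finally, lengthen the incubation: use 45 minutes at 95 °C or, if you stay at 80 °C, start at an hour and locate the plateau.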